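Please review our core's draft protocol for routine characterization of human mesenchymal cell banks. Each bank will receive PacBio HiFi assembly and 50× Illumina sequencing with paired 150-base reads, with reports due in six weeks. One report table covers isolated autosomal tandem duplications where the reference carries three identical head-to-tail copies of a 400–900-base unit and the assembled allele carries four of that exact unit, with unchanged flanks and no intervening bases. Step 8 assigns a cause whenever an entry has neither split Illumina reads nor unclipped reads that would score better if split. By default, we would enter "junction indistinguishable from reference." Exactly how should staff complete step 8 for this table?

The deciding issue is whether the fourth copy creates any sequence that a 150-base read could recognize as new. The reference runs from the left flank through three identical units to the right flank, so it already contains two junctions where the end of the unit meets its beginning. The assembled allele adds a third junction of exactly the same sequence. With unchanged flanks and no intervening bases, every read from that allele lies within a unit, crosses a flank boundary or crosses a head-to-tail junction, and all of these have a continuous match in the reference.

To contain something new, a read would have to cross all three internal junctions, spanning more than two complete units. That means over 800 bases even for your shortest unit. The aligner can therefore place each Illumina read without clipping, and splitting it cannot improve the match. Some reads will map ambiguously among the copies, but that does not create a breakpoint signal.

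Other explanations for missing split reads include poor local coverage, removal of reads with low mapping quality and an aligner's reluctance to split. Those matter when a distinctive junction exists to be missed. Here, perfect coverage and no filtering would give the same absence, so investigating them could not change the cause. The same applies if only some cells in the bank carry the allele. Variant copies or inserted junction bases could produce distinctive reads, but the table's definition excludes them.

The extra copy may raise read depth or subtly change paired-read patterns. Those observations bear on copy number, whereas step 8 asks only why split-read evidence is absent. That absence also does not count against the HiFi assembly, whose reads are ordinarily long enough to span the entire 1.6–3.6 kb array and its flanks.

For entries meeting this definition, the default carries no real risk of assigning the wrong cause. Staff should enter "junction indistinguishable from reference" and proceed as usual.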